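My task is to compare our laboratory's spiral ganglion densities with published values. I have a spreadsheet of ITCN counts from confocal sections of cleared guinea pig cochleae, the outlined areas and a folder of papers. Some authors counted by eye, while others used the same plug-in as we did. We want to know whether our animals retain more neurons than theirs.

A quick table of means could show better survival where only the software differs. The name ITCN covers two programs. UC Santa Barbara's has an adjustable threshold and comes close to manual counting at 0.1. The official ImageJ download is reportedly fixed at 0.0 and gives about 1.6 times as many cells.

So my table needs columns for source, threshold and previous correction, starting with our own data. Where the dialog lacked a threshold field, I will assume 0.0. Where a paper is silent, I will ask its authors and mark the comparison as unresolved.

Anything counted at 0.0 should ideally be rerun at 0.1. Failing that, I will multiply its uncorrected whole-cochlea density by 0.63. Manual values and those obtained at 0.1 stay as they are.

I cannot lean hard on small remaining differences, because the multiplier is thinly supported and may not suit other stains or optics. For our images, I can derive a better one by dividing blind hand counts by automated counts on matching areas from all turns.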